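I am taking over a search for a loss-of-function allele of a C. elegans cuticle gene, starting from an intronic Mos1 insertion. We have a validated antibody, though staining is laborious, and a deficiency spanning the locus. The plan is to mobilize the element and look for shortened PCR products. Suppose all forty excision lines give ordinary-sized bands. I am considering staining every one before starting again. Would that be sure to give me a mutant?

Those forty bands would all come from one short stretch of intron, so none would tell me whether the protein is made. In Drosophila, a Minos line can lose detectable protein after complete excision with no coding change. For Mos1 in worms I can only call that a risk, but discarding on band size would throw away any such allele unseen.

Still, the answer is no. The frequency isn't established even in flies, and my collection may contain none. Staining is a workable way to look, without being a proven improvement on PCR. It earns the labor here if PCR has supplied nothing.

I would stain homozygotes alongside wild type and animals lacking the gene, repeat any weak result, and cross those lines to the deficiency and an independent null if I can get one. Complementation would suggest a background mutation or faulty staining. Failure to complement would call for cDNA rescue and sequencing that includes the introns.

If PCR finds no deletion, I will stain all forty before discarding any.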